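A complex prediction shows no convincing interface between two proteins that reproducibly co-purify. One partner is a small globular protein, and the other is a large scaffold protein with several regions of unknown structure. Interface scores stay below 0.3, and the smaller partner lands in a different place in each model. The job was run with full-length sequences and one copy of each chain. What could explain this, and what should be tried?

My best bet is that the small protein binds a short motif or single domain that the full-length run missed. Scores below 0.3 with scattered placements mean the prediction is uninformative, so they don't overturn the co-purification.

These are the causes I'd consider, likeliest first.

- The site is lost in the large scaffold. Predict the partner against intact domains and overlapping 100 to 200 residue windows of the uncertain regions, with five seeds each. Trim hits to 20 to 40 residues where they look like motifs.
- The alignment is too shallow. Check coverage, add orthologues of both proteins, and try a second predictor.
- The site needs more copies. Try 2:1 and 2:2 complexes, especially if the scaffold has coiled coils, and measure the mass by mass photometry or SEC-MALS.
- Something else mediates binding. Look for a third protein by mass spectrometry, and repeat the purification with nuclease or phosphatase treatment.

Run the fragment screen first, since it is cheapest. Look for the same pose across seeds, ipTM above roughly 0.7 and low predicted aligned error between chains. Include an unrelated partner as a control, because short fragments can score deceptively well.

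At the bench, mixing separately purified proteins is the quickest test of direct binding. Confirm any predicted site with interface mutations. If nothing emerges, map it with truncation pull-downs or crosslinking mass spectrometry.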